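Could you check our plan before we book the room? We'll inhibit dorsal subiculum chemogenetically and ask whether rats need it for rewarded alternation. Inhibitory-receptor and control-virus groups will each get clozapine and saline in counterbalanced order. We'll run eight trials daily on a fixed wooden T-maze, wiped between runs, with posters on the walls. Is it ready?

Clozapine's own effects are the usual worry, but your control-virus group covers those. My concern is that you weaken one route to success and score only success. Any second route can then make the first look dispensable. Malaria parasites, for instance, partly withstand a drug that blocks their isoprenoid synthesis by scavenging substitute lipids from plasma.

Your rats can probably fall back on the look and feel of the arms, which wiping leaves intact, so you could wrongly dismiss the subiculum.

Add a rotated condition now, using a symmetrical cross maze blocked to form a T. Between sample and choice, lift the rat out and turn the maze unpredictably, 90° or 180° either way. Always start from the same room position, and reward the room location opposite the sample. After standard training, give at least four drug-free rotation sessions, then test both versions with matched delays.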